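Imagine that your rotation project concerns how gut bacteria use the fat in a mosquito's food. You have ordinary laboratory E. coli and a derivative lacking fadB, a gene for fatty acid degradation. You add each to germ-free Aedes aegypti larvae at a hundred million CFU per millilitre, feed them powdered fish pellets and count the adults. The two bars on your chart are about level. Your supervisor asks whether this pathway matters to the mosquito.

Think about where those bars came from. You grew bacteria in rich broth and poured a huge number into water with animals that eat bacteria. At that dose, even cells unable to divide can bring many larvae slowly to adulthood. The likely explanation is that they arrive loaded with nutrients. Your mutant may never have needed its missing pathway, and counting more mosquitoes would not change that.

So make the bacteria grow on the larval food. Start mutant and isogenic parent at about 10³ CFU/mL, and keep 10⁸ groups in the same experiment. This is the decision that matters most. Wash the cells, check the doses on plates, feed everyone equally and include larvae with no bacteria. If the parent is unreliable at 10³, work upwards to the lowest dose that succeeds.

Put one sterile first instar in each well, and plan on about five independent replicates. Every day for 14 days, note which have emerged, stalled or died.

Now suppose the mutant gives fewer adults. Did it fail to supply something, or was it simply scarce? To tell, you count viable bacteria in the water over time and inside fourth instars, particularly at the low dose.

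Then fit a binomial mixed model, `adult ~ strain * dose + (1 | replicate)`, and compare the strains within each dose, correcting for multiple comparisons. A deficit with normal counts points to metabolism. If it vanishes at the high dose, you have evidence of masking. A deficit with low counts may just be poor growth or colonisation. Restore the gene to confirm any hit.

You may say "dispensable" only when the low-dose confidence interval excludes a meaningful loss, and you must name the dose and diet. Remember, too, that the evidence covers only this pathway, host and type of food. We do not know the dose at which masking begins.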